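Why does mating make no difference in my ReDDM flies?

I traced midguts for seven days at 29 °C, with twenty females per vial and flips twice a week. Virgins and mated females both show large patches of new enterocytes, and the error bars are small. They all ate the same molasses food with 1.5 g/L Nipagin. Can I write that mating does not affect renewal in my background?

Best answer: That conclusion could mistake stressed controls for an absent response. Full renewal normally takes roughly four weeks, so your virgins look high. Their food can grow microbial slime despite preservative, stimulating turnover and masking mating's effect however small your error bars are.

Check daily for a sticky sheen. If you find it, repeat with 3 g/L Nipagin and equal solvent in both groups, flipping every day or two. That dose is a rule of thumb, so confirm normal survival and laying. Trust a null only once surfaces stay clean and virgin renewal is low.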